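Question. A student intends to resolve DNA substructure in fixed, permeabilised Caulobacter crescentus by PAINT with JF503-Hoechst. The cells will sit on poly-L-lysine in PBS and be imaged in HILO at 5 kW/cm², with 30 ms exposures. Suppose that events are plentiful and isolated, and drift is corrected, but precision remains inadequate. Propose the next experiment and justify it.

Model answer. The optics have been pushed hard, whereas the sample's solution has merely been judged sufficient. Something that is unnecessary for a technique's mechanism may still improve its signal. In particular, fluorophores can emit differently in different media, probably because their immediate environment changes.

The untested choice here is PBS. Longer exposures offer little, because binding events last only some 20–50 ms, and more frames will add positions without sharpening each one. The student could abandon the probe while a substantial gain remains available.

Which medium helps has to be known from experience. In fixed E. coli, rhodamine–Hoechst probes are brighter in Tris with cysteamine (MEA), and JF503-Hoechst improves from roughly 18 to 12 nm, the equivalent of doubling the photons. Similar binding times mean that thiol-induced blinking is no ground for omitting MEA. The same benefit in Caulobacter is plausible but needs testing.

The student should prepare fresh 100 mM Tris, 100 mM MEA and 10 mM NaCl, then adjust to pH 8.0, using the whole recipe because the responsible ingredient is unknown. The same cells should be recorded in both buffers at unchanged settings, with at least three washes between. If the benefit carries over, unmerged localisations should show more photons and better precision, with event durations preserved.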